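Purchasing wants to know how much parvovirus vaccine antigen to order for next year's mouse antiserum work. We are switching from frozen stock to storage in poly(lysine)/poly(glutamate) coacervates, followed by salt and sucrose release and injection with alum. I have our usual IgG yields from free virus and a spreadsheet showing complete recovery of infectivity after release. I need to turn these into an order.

Complete infectivity recovery can coexist with a weaker IgG response, even without heating. Leftover polypeptides probably interfere, perhaps by covering epitopes or competing for alum, so our old yields would likely overstate antibody output. The evidence is too slim to supply a correction factor. I will keep the order provisional and first immunize with unheated released and free virus at equal antigen and alum doses, including vehicle and polypeptide controls. The geometric mean titer ratio and its confidence interval will guide my yield estimate. Whether extra antigen closes any gap needs its own test.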